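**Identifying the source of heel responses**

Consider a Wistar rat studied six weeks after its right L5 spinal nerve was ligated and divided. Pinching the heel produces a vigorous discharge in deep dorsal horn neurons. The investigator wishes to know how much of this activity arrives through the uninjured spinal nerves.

A divided L5 nerve can bypass its ligature, restoring sciatic conduction by two weeks and paw connections by three to four. Heel responses alone therefore cannot identify spared input. Search the ligature's ventral surface under magnification, remembering that new nerve is initially translucent. Record responses, cut the stump and all regrowth at the original injury, and record again. Finally, confirm that sciatic stimulation no longer activates the L5 dorsal root. Interpret any decline cautiously, because cutting can also suppress spontaneous L5 firing and alter spinal excitability.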